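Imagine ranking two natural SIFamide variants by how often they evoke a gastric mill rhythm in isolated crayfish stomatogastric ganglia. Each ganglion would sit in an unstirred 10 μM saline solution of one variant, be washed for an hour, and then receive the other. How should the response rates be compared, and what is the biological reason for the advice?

The second rate equals the fresh rate multiplied by k, the fraction of responsiveness retained. Simple pairing assumes k = 1. In Cancer borealis, strong static G-SIFamide exposure makes k small for this rhythm, although pyloric acceleration persists. The exposure causes that loss, but the mechanism is unknown; receptor loss and aftereffects of intense activity are only possibilities.

For crayfish, estimate k by repeating your strongest treatment after the wash and dividing its gastric mill response rate by that of time-matched, control-pretreated ganglia. If responses repeat, counterbalance. Otherwise, test one variant per ganglion.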